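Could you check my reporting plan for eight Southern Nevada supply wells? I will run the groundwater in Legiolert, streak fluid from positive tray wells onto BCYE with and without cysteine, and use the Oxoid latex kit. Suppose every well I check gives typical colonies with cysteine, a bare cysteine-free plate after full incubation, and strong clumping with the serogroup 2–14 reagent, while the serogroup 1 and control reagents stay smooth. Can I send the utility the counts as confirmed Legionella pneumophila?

Yes. The trouble with these confirmations in Legiolert-enriched groundwater arises when fluid grows weakly without cysteine and fails to react with latex. Some such wells contain L. pneumophila, so rejecting them loses real positives. The cultures you describe require cysteine and agglutinate with the 2–14 reagent. Both tests have given the expected positive answer, as they do for most positive trays in your region. A smooth serogroup 1 reaction is just what an isolate from serogroups 2–14 should give.

Go ahead in the ordinary way. Count the large and small positive wells on each tray, look up the most probable number in the manufacturer's table, and adjust for the volume tested and any dilution. Enter the paired plate results and the latex reactions on the worksheet. Because the 2–14 reagent is pooled, give the serogroup as that range.

Then send the utility each positive sample's concentration as confirmed L. pneumophila, serogroup 2–14.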